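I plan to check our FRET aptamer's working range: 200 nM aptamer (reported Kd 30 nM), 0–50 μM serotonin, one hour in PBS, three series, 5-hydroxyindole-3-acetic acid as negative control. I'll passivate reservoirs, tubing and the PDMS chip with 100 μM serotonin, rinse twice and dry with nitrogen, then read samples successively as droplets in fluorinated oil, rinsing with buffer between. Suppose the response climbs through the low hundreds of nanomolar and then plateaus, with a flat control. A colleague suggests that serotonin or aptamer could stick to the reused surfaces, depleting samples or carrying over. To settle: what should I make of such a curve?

The shape to compare against is set mostly by your aptamer concentration. With 200 nM sites and a Kd of 30 nM, one-to-one binding gives 10% occupancy at about 25 nM total serotonin, half at 130 nM and 90% at 450 nM. A climb through the low hundreds followed by a plateau therefore needs no surface losses to explain it.

Your colleague's depletion would have to remove tens of nanomolar to shift that curve appreciably. Serotonin is mostly a hydrophilic cation in PBS, so it partitions poorly into PDMS and fluorinated oil. The surfaces have already been exposed to it, and encapsulation ends its contact with the walls. Modest aptamer loss largely cancels in a FRET ratio, although it would lower the midpoint slightly. Neither loss is likely to matter much.

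Release in the other direction deserves more thought, because the passivating solution is nearly a thousand times your midpoint. The negative control wouldn't necessarily reveal it, since a constant serotonin background also gives a flat line, and subtracting that baseline wouldn't restore the occupied sites. However, if each rinse leaves roughly 1% behind, two rinses leave about 10 nM before further dilution by the sample. That is a small offset, and heavy contamination would saturate the blank and erase the rise you see. Carryover matters mainly when a low sample follows a micromolar one, so run each series upwards, flush well between series, and check that a final blank matches one read before passivation.

I would take the curve as real, saturable serotonin binding, selective over 5-hydroxyindole-3-acetic acid, with a working range of roughly 25–450 nM under these conditions. The plateau means the aptamer is full. The midpoint is not the Kd, so use a quadratic binding fit, and lower the aptamer towards 30 nM or less if you need a precise affinity.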